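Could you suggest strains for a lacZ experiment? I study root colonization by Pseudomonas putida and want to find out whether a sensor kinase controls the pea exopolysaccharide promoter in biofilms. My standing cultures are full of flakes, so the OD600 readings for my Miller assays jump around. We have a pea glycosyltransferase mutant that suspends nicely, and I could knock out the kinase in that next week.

The usual fix is to work entirely in the smooth mutant, but blocking synthesis can alter the kinase's influence on that promoter, creating an effect that normal biofilms barely show.

Assay the reporter in wild type, each single mutant and the double mutant, side by side in standing culture. Homogenize whole cultures, and normalize all four to lysate protein if flakes survive. Calculate the kinase's fold effect and absolute effect in each background, and draw your biofilm conclusion from the Pea-producing pair. Precedent is sparse, so this comparison is your check.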